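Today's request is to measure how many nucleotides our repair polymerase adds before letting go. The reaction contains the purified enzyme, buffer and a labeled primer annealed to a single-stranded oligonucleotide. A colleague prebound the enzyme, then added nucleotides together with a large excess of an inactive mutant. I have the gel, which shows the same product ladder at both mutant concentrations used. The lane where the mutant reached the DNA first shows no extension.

Could the mutant be doing more than blocking rebinding? I would worry in a replisome, where dead polymerase may attach to the helicase and prolong synthesis without removing the working copy. There I would need a matched active-enzyme comparison. This reaction is plain primer extension with no helicase, so that route to longer products is absent.

The blocked lane shows that the trap works, and the unchanged ladder argues against concentration-dependent displacement. I will quantify the extended bands, calculate the intensity-weighted mean number of nucleotides added, and report processivity per binding event as usual.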